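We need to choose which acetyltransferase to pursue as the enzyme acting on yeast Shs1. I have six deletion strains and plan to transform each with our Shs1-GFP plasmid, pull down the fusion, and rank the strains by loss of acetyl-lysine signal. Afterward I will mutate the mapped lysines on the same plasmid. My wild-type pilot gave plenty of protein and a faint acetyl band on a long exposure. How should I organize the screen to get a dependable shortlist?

Change how you recover Shs1 before you rank anything. GFP on its C-terminus greatly reduces its detectable acetylation, which probably explains your faint pilot band. You would be screening for the loss of a signal that is largely gone already, and the ranking could mostly reflect noise. Longer exposures cannot restore a missing modification.

1. Keep chromosomal SHS1 untagged, and introduce Cdc11-GFP into the wild type and all six deletion strains. The tagged partner will deliver native Shs1.
2. Capture the complexes from native lysates, washing with 0.5% NP-40 in 300 mM sodium acetate.
3. Run each eluate on 7.5% gels for both silver staining and blotting. Make sure that Shs1 separates from Cdc3, and verify its position using a strain lacking SHS1.
4. Establish a clear wild-type signal before processing the mutants. Include your pilot fusion to see how much signal it loses per unit protein, since the size of this effect is not well quantified.
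5. Probe with two independent acetyl-lysine antibodies, as an enzyme might affect sites that only one recognizes. Score the Shs1 band, and infer nothing from a blank bait band.
6. Calculate acetyl signal divided by recovered Shs1, then express each mutant relative to the wild type on the same blot. Shortlist deletions that lower this value across independent cultures.
7. Restore each shortlisted gene to check that the signal returns. Even then, the enzyme could act indirectly.

Build the lysine mutants without a tag as well, and express them in a Cdc11-GFP strain lacking chromosomal SHS1, beside an untagged wild-type plasmid control. Do not simply swap GFP for HA, because even that small tag appears to reduce the signal. Also allow for the mutations leaving the blot unchanged, since sites mapped by mass spectrometry need not be the ones that the antibodies detect.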